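How much can I trust a missing signal? I've been reading about a bacterial surface protein that stops staining on fixed cells when one amino acid is changed. It still reaches the surface, and the same antibody finds it once it is unfolded on a blot. Probably the altered fold conceals the sites.

Then there is amyloid-beta, which can form abundant fibrils in the presence of an amphipol polymer while hardly lighting up the dye used to detect them. The polymer may coat the fibrils, though that is unproven. Either way, I would be mistaking a failure to bind for a lack of material.

Now for next week's slides.

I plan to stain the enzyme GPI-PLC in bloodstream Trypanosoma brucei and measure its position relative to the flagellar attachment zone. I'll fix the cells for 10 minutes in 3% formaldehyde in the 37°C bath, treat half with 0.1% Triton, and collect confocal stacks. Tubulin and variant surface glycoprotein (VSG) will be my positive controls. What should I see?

Again everything depends on a probe getting to its site, this time through a tightly packed, fixed layer. If the way is closed, abundance won't matter. GPI-PLC is my fibril, the antibody my dye, and VSG my polymer. I should expect blank GPI-PLC images beside excellent controls, and I might wrongly blame expression.

The reading couldn't have told me which step matters. It is a particular fact about these cells that fixation at 37°C eliminates GPI-PLC staining, Triton or no Triton, apparently by cross-linking the coat over it. Unfolding everything on a blot would lose the location, so I must preserve access from the start.

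I'll add five volumes of ice-cold buffer with 10 mM glucose, spin and wash at 4°C, and only then fix in 3% formaldehyde at 0°C for 10 minutes. That should give a patchy line along the flagellum, beside the attachment zone.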